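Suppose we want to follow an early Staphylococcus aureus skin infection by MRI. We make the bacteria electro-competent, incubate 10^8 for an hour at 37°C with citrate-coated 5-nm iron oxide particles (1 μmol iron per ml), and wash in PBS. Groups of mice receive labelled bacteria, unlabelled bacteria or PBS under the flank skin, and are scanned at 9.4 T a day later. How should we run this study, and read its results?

My first thought is whether the preparation changes the infection. Competence washes stress cells, and a particle coat could mask surface adhesins. To matter, though, this would have to kill much of the inoculum or handicap it for many hours. S. aureus tolerates such washes well, the changes aren't inherited, and each division adds fresh wall. I would expect a short lag at most, with little difference by 24 hours. Plating after labelling lets me match the viable doses.

Next I wonder whether growth dilutes the label beyond detection. Iron per cell roughly halves with each division, but MRI responds to the iron in a voxel, and a subcutaneous inoculum stays largely in place. Even a few micrograms should be conspicuous at 9.4 T. Dilution would matter for bacteria spreading far from the depot, but shouldn't erase the depot within a day.

Finally, iron persists when bacteria die or are engulfed, so darkness cannot prove viability. At this early time, however, the phagocytes are mostly gathering at the infection itself, so the signal should still give its location.

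I would therefore run the three groups as planned, washing until the supernatant is free of particles and injecting equal viable doses, say 10^7 CFU, without air bubbles. I would acquire T2*-weighted gradient-echo images and T2-weighted anatomy, then take tissue for colony counts and adjacent Gram and Prussian blue stains. I expect a distinct dark region with labelled bacteria, mainly T2-bright swelling with unlabelled bacteria, and little with PBS. Similar bacterial counts and histology in the two infected groups would confirm that labelling left the infection representative. I would read the dark region as the site of the labelled inoculum and early infection, remembering that blooming exaggerates its size and that bacterial burden must come from culture.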